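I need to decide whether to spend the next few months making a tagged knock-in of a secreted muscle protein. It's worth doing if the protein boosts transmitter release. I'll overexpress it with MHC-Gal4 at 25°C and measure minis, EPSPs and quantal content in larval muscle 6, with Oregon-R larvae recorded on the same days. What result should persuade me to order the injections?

Most people would look for quantal content above Oregon-R. But the driver alone raises it by about a third at 25°C, and half at 30°C, with smaller minis and nearly normal EPSPs. An inactive protein would pass that test.

Rear driver heterozygotes alongside and use them as your baseline, checking transgene-only larvae against Oregon-R. Read both amplitudes too. Smaller minis with an unchanged EPSP would fit ordinary compensation, while matching minis with a larger EPSP would support a boost in release. Order the injections if you see that second pattern against the driver.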